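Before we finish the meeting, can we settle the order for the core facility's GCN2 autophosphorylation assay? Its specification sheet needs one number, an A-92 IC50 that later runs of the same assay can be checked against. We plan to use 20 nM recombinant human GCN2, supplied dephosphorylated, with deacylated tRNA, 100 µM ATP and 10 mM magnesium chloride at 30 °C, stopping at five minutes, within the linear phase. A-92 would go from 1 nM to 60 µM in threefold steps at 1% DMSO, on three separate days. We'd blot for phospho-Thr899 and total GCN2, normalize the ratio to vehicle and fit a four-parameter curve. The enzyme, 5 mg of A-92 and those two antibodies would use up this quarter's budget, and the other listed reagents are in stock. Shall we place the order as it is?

The first thing that could spoil this is phosphate already on Thr899, which would leave a signal that no inhibitor could remove. But your enzyme comes dephosphorylated, tRNA is there to stimulate it, and you stop within the linear phase, so the band should report new phosphorylation at something close to the initial rate. Thr899 is also the right site for the human protein.

Next I'd ask whether the conditions distort the IC50. Competition with 100 µM ATP will shift it, and with 20 nM enzyme, a value near 10 nM could mostly reflect titration of the kinase. Both would matter if you wanted a binding constant. You want a benchmark for the same assay, though, and those concentrations will be the same each time.

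Could the curve have a shape that one number can't describe? An ATP-site inhibitor can activate a dimeric kinase at partial occupancy, so a bump at low doses is conceivable. Nothing you've described gives me reason to predict one large enough to spoil the fit, and your series would reveal it without any extra purchase. Effects on other stress kinases could complicate a cell assay, but those kinases aren't in this tube.

That leaves range and supply. You have eleven concentrations spanning nearly five orders of magnitude, which should give ample room for both plateaus. The top dose needs a 6 mM stock at 1% DMSO, and assuming a molecular weight of 400 to 500, your 5 mg makes roughly 2 ml, far more than you need. Blots are only moderately precise, but normalizing to total GCN2 handles loading, and three separate days will give a first estimate of the scatter later runs should show.

I'm fairly confident this will give you a usable reference IC50. Place the order as it is.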